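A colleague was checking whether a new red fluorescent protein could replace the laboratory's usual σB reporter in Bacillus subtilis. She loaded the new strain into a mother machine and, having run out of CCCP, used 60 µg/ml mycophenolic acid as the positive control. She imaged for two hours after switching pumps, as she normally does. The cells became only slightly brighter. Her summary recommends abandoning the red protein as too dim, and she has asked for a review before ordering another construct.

Most people would first raise the exposure or try a brighter protein. Neither addresses the main weakness of this test, which is that it stopped before much induction was due. Even an established reporter takes about 190 minutes to reach half-maximum with this dose of mycophenolic acid, and the signal then remains high. Her two-hour routine was suited to 40 µM CCCP, whose short-lived response is half-maximal in about 20 minutes. Transit through the tubing may also have consumed nearly half of her recording.

I recommend repeating the test before rejecting the construct.

First, she should clock the tubing with dye and advance the pump switch by that amount. With a 55-minute transit, for example, she should switch at −55 minutes for arrival at zero.

Second, she should load the old and new strains in neighboring lanes and let them grow for 10–12 hours. DMSO and ΔrsbP controls will show whether any rise is specific. If the strains carry ytvA, an imaging-only lane will reveal activation by blue excitation light.

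Third, she should photograph the cells every ten minutes through at least ten hours of treatment. For each reporter, the fraction induced is (mean signal − baseline)/(maximum − baseline). The plateau begins where that fraction stays above roughly 0.9.

Fourth, she should take four to six frames with a steady mean, average them within each lineage, and subtract the pre-drug level. She can then compare each reporter's rise with its background noise, both including and omitting dying or crowded lineages.

I would expect the window to fall around 6–8 hours, but that is an extrapolation from one setup, and a slowly maturing red protein could push it later. Slow maturation can also blur brief responses, so she should test CCCP separately before adopting the reporter for those.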